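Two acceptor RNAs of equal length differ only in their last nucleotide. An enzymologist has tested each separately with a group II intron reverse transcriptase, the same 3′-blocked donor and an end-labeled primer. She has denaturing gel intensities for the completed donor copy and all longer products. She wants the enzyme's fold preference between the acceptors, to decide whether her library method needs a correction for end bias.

Sequence the longer products from both reactions, and build the preference from their acceptor-containing shares.

To see why, note that one label per cDNA makes a region's intensity, I, proportional to its molecule count. That count can combine acceptor switches, jumps to the interior or blocked end of another donor, and free primer initiating at template ends. Their lengths can overlap.

Reads obtained without selecting for acceptor separate them. If a fraction c begins with a properly primed, finished donor copy, the region contributes I × c molecules that could have switched. If a fraction a of all reads continues from such a copy into acceptor, it contributes I × a successes. Adding the finished, unswitched signal U, including non-templated additions, gives

E = Σ(I × a) / [U + Σ(I × c)].

The preference under these conditions is E₁/E₂. Side products do not cancel in an uncorrected ratio. They can make up more of the poorer acceptor's signal and conceal real bias, so measure a and c separately for each reaction.

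The weighting is unvalidated and sensitive to amplification bias. Check the inferred donor-derived signal against a no-acceptor lane, expecting only approximate agreement because templates compete.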